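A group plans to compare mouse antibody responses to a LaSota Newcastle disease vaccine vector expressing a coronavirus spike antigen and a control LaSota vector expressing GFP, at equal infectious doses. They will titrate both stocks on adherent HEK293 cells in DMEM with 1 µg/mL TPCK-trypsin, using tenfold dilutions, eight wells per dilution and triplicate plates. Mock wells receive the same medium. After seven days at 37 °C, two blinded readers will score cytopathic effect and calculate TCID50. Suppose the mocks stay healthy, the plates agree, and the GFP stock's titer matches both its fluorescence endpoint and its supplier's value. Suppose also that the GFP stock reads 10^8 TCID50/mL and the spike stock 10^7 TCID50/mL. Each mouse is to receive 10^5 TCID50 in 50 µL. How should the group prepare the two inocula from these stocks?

The target concentration is 2 × 10^6 TCID50/mL, so the stated titers imply diluting the GFP stock fiftyfold and the spike stock fivefold. That gives equal infectious doses only if an infected well is equally likely to be scored positive with either virus.

Healthy mocks make it unlikely that trypsin or seven days of culture produced false damage. Blinded readers and agreeing plates make scoring bias and random error poor explanations for a tenfold gap. The GFP titer also has support from fluorescence and from the supplier. All of this shows that the assay is repeatable and works for the GFP virus, but none of it tells me whether visible damage tracks infection by the spike virus.

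Could that virus infect a well without visibly harming it? LaSota is a low-virulence strain that depends on added protease to spread in these cells, and its cytopathic effect can be subtle. Spike is a much larger insert than GFP and encodes a membrane glycoprotein, so it could slow replication or alter cell fusion. The lower reading might reflect a truly lower yield, which is plausible. It might also reflect wells near the endpoint that are infected but look healthy, and triplicate plates would faithfully repeat that mistake.

If the whole gap arose that way, the fivefold dilution would give each spike mouse ten times the infectious dose given to the controls. Stronger antibody responses to the vector, or greater inflammation, could then be wrongly attributed to the insert. I cannot tell from these data whether that is happening, but settling it takes about a week and no animals.

I would have the group titrate both stocks side by side again, scoring wells by immunostaining for Newcastle disease virus nucleoprotein, which both vectors make. They should then dilute each stock in the same diluent to 2 × 10^6 TCID50/mL using those titers. I expect the GFP dilution to stay near fiftyfold, while the spike dilution has to wait for that measurement.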